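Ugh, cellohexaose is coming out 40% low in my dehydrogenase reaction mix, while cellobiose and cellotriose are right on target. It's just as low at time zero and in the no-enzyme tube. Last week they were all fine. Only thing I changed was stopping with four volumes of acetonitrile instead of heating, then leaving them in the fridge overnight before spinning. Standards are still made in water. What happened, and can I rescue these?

The cellohexaose almost certainly precipitated in cold 80% acetonitrile, where shorter sugars stay soluble, and was spun out. You can probably rescue any tubes that still have their pellets.

1. Evaporate the acetonitrile with pellet and supernatant together.
2. Add water, heat at 95 °C for five minutes to redissolve the sugar and prevent the enzyme reviving, and vortex well.
3. Make up to a known volume, spin at room temperature and rerun, allowing for anything already withdrawn.

Try the no-enzyme tube first, since full recovery confirms the cause. If the pellets are gone, repeat with your heat stop. Don't apply a 40% correction, because losses vary with concentration and the oxidized product may precipitate too.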